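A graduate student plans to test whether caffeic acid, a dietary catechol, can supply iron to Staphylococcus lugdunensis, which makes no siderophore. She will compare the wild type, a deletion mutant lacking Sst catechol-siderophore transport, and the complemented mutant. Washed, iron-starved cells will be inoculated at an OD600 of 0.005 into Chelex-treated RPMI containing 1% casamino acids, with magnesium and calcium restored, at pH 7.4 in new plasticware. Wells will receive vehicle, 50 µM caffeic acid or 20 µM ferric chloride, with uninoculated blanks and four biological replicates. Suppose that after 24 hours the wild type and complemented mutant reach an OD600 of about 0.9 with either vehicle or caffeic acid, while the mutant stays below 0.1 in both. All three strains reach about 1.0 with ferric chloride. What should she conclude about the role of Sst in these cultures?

The vehicle wells hold the most informative result. Without any caffeic acid, the wild type grows to 0.9 while the mutant stays below 0.1. Whatever Sst is doing, it is already doing it in the basal medium.

Could the mutant simply be sick? It reaches the same density as the others with ferric chloride, which argues strongly against a general growth defect and points to iron shortage. Complementation makes an unrelated mutation or a polar effect unlikely. Could the wild type be living on stored iron? Going from 0.005 to 0.9 takes about seven and a half doublings, a great deal to ask of washed, starved cells. Color from iron and catechol cannot explain the readings either, since she has blanks and the growth occurs with vehicle.

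It is tempting next to blame contaminating iron. Some iron must be present, as Chelex never removes it all, but all three strains receive the same medium. Residual iron alone does not explain why only cells with Sst can use it. Because Sst takes up iron bound to catechol-type ligands, and this organism makes no siderophore, the natural inference is that the medium supplies a usable ligand. Casamino acids are the leading suspect, since this casein hydrolysate is incompletely defined and could contain catechol-like products of tyrosine oxidation. Chelex removes metal ions and need not remove such compounds. That source is a hypothesis, however, and Sst might instead recognize an iron complex that is not a catechol at all.

Now consider the caffeic acid wells. The wild type is already close to its density with added iron, leaving little room to see a benefit. Equal endpoints therefore cannot show that caffeic acid is useless, and the mutant's failure in those wells cannot show that Sst transports it.

She can conclude with good confidence that Sst is needed for growth on the scarce iron in this medium, most likely by importing it with an unidentified ligand already present. Whether caffeic acid can serve remains open. To test that, she should replace the casamino acids with defined amino acids and confirm that the wild type is iron limited with vehicle before repeating the comparison.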